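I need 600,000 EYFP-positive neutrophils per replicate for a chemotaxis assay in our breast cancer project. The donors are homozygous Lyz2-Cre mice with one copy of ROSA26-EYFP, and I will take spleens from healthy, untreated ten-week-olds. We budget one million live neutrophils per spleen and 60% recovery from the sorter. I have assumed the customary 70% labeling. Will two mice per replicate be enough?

Yes, two should be enough. The customary figure becomes risky when cells are taken from a tumor, where Lyz2-Cre may label only around a fifth of neutrophils, even in homozygous animals. That drop is not seen consistently across labs, and anyone harvesting tumors should measure it locally. Your cells come from the spleens of healthy mice, which is exactly where the usual 60–80% range applies.

Go ahead with your calculation. One million live neutrophils × 0.7 labeled × 0.6 recovered gives 420,000 cells per donor. Dividing 600,000 by 420,000 gives about 1.4, which rounds up to two mice. Even at 60% labeling, a pair would supply 720,000 cells, so you have some margin.

On the day, gate live single CD11b+ Ly6G+ cells, place the EYFP boundary using Cre-negative splenocytes, and collect the positive fraction. Note the percentage during your first sort, as you normally would, to confirm the figure for your colony. There is no reason to enlarge the cohort for this assay.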